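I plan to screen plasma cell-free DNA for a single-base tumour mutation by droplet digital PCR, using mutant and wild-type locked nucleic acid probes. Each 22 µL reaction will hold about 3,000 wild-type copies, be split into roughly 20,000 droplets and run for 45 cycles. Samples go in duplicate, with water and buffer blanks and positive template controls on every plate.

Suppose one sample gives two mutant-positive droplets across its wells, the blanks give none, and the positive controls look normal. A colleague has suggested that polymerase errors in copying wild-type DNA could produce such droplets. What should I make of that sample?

Each droplet amplifies its own contents. At 0.15 copies per droplet, about 86% of true mutant molecules should sit alone and give mutant-only signal. A polymerase error arises in a droplet containing wild-type DNA, so it gives both signals. Late errors stay invisible, but those in the first few cycles can register.

Could that happen twice? Two wells hold about 12,000 wild-type strands. At roughly one specific substitution per 10,000 to 100,000 copying events, I would expect around 0.1 to 1 errors in the first cycle alone. My colleague's explanation is therefore realistic, and clean blanks cannot exclude it because they contain nothing to miscopy.

The sample is indeterminate, at an apparent mutant fraction near 0.03%. I'll inspect the two-colour plot, where mutant-only droplets would argue against polymerase error and double-positive ones would favour it. Before calling the sample, I'll run a few dozen wells of wild-type cell-free DNA at matching input to set a limit of blank, then test more of this plasma against that limit.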